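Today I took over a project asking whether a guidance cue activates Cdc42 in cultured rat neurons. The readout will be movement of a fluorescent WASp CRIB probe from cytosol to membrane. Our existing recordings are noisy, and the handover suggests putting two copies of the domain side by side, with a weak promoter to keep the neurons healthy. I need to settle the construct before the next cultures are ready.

The weak promoter will not protect my baseline. Side-by-side WASp CRIBs can sit on the plasma membrane without any stimulus even then, and I might wrongly call an outlined neuron active. This rests on qualitative evidence for one construct in HeLa cells, so neurons need their own check.

I would rather separate the two domains with the fluorescent protein, or attach one to dimericTomato. Either should lessen that resting signal and move better than our present probe.

I'll compare both with the single domain and free fluorescent protein in resting cell bodies, discarding strongly outlined designs. In low expressers, I'll then recruit the ITSN1 catalytic region with rapamycin and watch for five minutes. My score is 100 × (1 − after/before) for background-subtracted cytosol, and around 30% would be good for the dimer. I also want membrane enrichment that a membrane marker cannot explain.

Before trying the cue, I'll run Rac and Rho activator controls and anchored active-GTPase binding tests. If Rac must be excluded, I'll use an N-WASP CRIB sandwich.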